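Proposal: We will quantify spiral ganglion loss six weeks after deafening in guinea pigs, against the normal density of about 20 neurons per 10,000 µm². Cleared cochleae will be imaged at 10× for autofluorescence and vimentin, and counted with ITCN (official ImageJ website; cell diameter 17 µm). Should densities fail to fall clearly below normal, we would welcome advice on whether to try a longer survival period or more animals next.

Review: Both fallbacks assume that your measurement and the reference value are on the same scale. For an automated count, that depends on the program's cutoff for accepting an object, which neither its name nor the cell diameter tells you. A permissive cutoff raises the totals throughout, and replication only makes the wrong mean more precise.

The copy you cite is reportedly fixed at a detection threshold of 0.0. In this kind of preparation it exceeds manual counts by a factor of about 1.6, probably through counting weak peaks of intensity. A true fall from 20 to 13 could thus read as about 21. You would conclude that the neurons had survived, and spend more animals looking for a loss that you had already produced.

The first fallback should be to reanalyse the same images, and I would make that analysis the primary method. ITCN exists in another version, distributed by UC Santa Barbara, with an adjustable threshold. Use it at 0.1. Where recounting is impossible, multiply counts made at 0.0 by about 0.63 to approximate the whole-cochlea mean. That figure is thinly supported and may shift in degenerating tissue, so have identical areas from each turn counted blind by hand, and prefer the manual-to-automated ratio you obtain yourselves.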